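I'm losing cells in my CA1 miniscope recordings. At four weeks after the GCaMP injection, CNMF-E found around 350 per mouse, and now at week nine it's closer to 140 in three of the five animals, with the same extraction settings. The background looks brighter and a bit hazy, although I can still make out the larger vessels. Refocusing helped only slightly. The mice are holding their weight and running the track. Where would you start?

I'd start with GCaMP overexpression, which fits a brighter background and fewer active cells by week nine. Compare raw movies from weeks four and nine at matched LED power and gain, after cleaning the lens top and scope optics.

1. Overexpression gives bright, static cells and slower transients, while vessels stay fairly sharp. Look also for slow waves or field-wide flashes. It won't reverse, so next time dilute three to tenfold, aiming near 1 to 3 x 10^12 vg/mL, or use a transgenic line.
2. Scarring or fluid under the lens blurs vessels and cells together, and losing fine vessels would point here. Slower lens insertion and complete hemostasis help in future surgeries.
3. Baseplate or tissue movement shifts the landmarks or best focus. Since refocusing barely helped, this is less likely, but check for wobble and reseat the baseplate if the focus is at its limit.
4. Higher background can push healthy cells below your extraction thresholds. Inspect the correlation and peak-to-noise images, lower min_corr and min_pnr modestly, and check recovered traces by eye.

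If it remains unclear, section the worst mouse and look for filled nuclei and gliosis under the lens. Meanwhile, prioritize key recordings in the two good animals, and check event rates and place field stability before trusting late sessions from the other three.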